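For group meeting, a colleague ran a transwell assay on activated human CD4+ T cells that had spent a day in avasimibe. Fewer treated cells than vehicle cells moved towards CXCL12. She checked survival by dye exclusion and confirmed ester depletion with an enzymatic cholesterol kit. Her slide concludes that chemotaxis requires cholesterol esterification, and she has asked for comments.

The conclusion is premature, because avasimibe also suppresses glucosylceramide synthase in these cells, and neither check detects that. Whether this alters migration remains untested. She should measure plasma membrane hexosylceramide and ceramide, looking for a lower hexosylceramide/ceramide ratio than in each donor's vehicle control. She should then repeat the transwells with pactimibe, matched for ester depletion, and with the selective synthase inhibitor eliglustat. D-PDMP is too unselective for this. Reduced migration with only eliglustat favours the synthase, whereas reduction with only pactimibe, with sphingolipids unchanged, favours esterification. If both reduce it, both may matter.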